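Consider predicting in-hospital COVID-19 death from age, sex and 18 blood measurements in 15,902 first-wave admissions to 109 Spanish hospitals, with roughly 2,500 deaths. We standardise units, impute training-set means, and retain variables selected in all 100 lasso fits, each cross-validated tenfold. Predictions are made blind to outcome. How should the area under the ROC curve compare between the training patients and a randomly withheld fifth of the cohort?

Let's start with what the area under the curve responds to. It is the probability that a randomly chosen patient who died received a higher score than a randomly chosen survivor. In training, that ranking reflects both real signal, such as age, kidney function and inflammation, and any noise we have fitted. Only the signal carries over to withheld patients. If the predictors held no information, we would see slightly above 0.5 in training and about 0.5 in testing.

So how much noise could we fit? We have about 12,700 training patients and 2,000 deaths for 20 candidate variables, or 100 deaths per variable. A gap of several hundredths would usually need far fewer events or a much more flexible model. The 100 lasso fits reuse the same patients, so their agreement isn't independent confirmation, but there is little room to overfit anyway. We can expect optimism of roughly a few thousandths. Mean imputation may blur some signal, but it does so in both groups, and using training means leaks nothing from the test set.

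Could something other than biology produce the ranking? Spanish first-wave admission thresholds, treatment and test ordering could all contribute. To open a gap here, however, those features would have to differ between our two groups, and a random split draws both from the same hospitals and months. They matter for using the model in another country or wave, which this comparison doesn't assess.

We should therefore expect nearly the same area under the curve in both groups. The withheld fifth contains about 3,180 patients and 500 deaths, giving a standard error of roughly 0.01, which exceeds the likely optimism. The two values will probably lie within about 0.01 to 0.02 of each other, and the withheld value could easily be the higher one.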